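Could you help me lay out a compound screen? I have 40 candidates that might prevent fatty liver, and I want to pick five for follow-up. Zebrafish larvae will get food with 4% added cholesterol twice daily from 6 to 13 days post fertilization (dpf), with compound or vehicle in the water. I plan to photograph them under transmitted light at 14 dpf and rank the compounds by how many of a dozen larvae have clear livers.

A clear liver in your screen can arise because a compound worked or because that larva has yet to darken. At 14 dpf, roughly a quarter to a third of cholesterol-fed larvae look clear without any drug, whether just fed or fasted for a day. That is three or four per dozen, enough for chance to push inactive compounds up your ranking. After 48 hours without food, nearly all are dark, while larvae on control food stay clear.

Move your imaging to 15 dpf, a full 48 hours after the last meal. First take one clutch through this schedule with and without added cholesterol, and score it blind. If the diets do not separate cleanly, check the food preparation and intake, and stain with Oil Red O before spending compounds.

In the screen itself, include vehicle groups on both diets. Fix the exposure and white balance, and divide each liver's mean gray value by that of adjacent muscle. Rank the compounds on the 15 dpf images, and send your best five for lipid staining.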